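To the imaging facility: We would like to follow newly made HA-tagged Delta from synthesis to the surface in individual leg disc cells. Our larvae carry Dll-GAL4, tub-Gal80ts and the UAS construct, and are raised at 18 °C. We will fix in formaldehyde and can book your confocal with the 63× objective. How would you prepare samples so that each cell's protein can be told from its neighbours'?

Reply: Your protein is held off by a repressor that must be inactivated separately in every cell. People usually time such a switch by how long the whole tissue takes to become bright, but that says little about the first cells to respond. Cells probably escape repression at different moments, although this is untested. If so, there is an early interval when a few are labelled and their neighbours are dark.

That interval would give you the separation you want. Inducing overnight would probably pass over it, leaving adjoining cells full of Delta of mixed ages.

In wing discs with hh-GAL4, just two hours of release from Gal80ts gives detectable tagged Notch in single, well-separated cells. The protein is still in endoplasmic reticulum (ER) puncta around the nucleus, so a chase can start there. Your driver and protein differ, so treat this as a starting point for a pilot.

Shift larvae to 29 °C for two hours and fix one group immediately. Return the rest to 18 °C and fix after one, two and four hours. We will search the Dll domain at high magnification, take stacks through the full cell height, and judge background outside the domain. Please co-stain the first group for calnexin to check that any puncta are ER. Lengthen the pulse if no cells appear, and shorten it if labelled cells merge.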